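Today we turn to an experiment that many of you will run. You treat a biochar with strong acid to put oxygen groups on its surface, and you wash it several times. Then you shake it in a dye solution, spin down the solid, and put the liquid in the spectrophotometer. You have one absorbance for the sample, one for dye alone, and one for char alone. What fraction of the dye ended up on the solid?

An absorbance tells you concentration only while the dye has the same spectrum as your standards. Now, char treated with nitric acid, or harshly with nitric and sulfuric acids, can keep leaking brown material after all that washing. We think this material binds dissolved dye, though the mechanism is inferred. The band can slide about 35 nm to the red, leaving you measuring on its flank and calling the lost signal adsorption.

Will your blank save you? It contains no dye, so it cannot show what happens to dye.

So before you calculate, take whole spectra of all three liquids. Subtract the char-only trace from the sample, and compare the peak's position and shape with dye alone. Also put known amounts of dye into the solid-free char liquid and see whether they read correctly. Do this for every material, dye and pH.

If everything agrees, divide the drop in concentration by the control concentration and multiply by 100. If the peak has moved, report that and withhold the percentage. And please don't chase the new maximum, because bound and free dye may absorb differently.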